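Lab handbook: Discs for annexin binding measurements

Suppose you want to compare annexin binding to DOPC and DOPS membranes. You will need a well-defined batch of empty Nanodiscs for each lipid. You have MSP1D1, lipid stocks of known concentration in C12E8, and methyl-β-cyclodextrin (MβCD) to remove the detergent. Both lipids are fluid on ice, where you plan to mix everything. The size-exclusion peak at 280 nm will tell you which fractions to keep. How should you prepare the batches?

When MβCD removes C12E8, cooler assembly gives fewer, less uniform empty discs, even with fluid DOPC or DOPS. Your binding comparison would start from poorer material.

1. Mix 33 lipids per MSP1D1 and prewarm for 5 minutes at 30 °C, so that assembly begins warm.
2. Add one mole of MβCD per mole of detergent and mix immediately. An excess lowers yield.
3. Hold 100 µl at 30 °C for 10 minutes, or 1 ml for 15, to let the discs form.
4. Purify by size exclusion at 4 °C, and use the peak fractions for binding.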